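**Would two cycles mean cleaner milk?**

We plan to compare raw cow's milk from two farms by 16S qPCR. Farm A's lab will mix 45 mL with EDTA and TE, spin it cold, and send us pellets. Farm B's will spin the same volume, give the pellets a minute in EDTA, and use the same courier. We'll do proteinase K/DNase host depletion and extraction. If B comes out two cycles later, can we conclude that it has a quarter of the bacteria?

**Best answer**

Your labs differ in whether they disperse the sample's bulk material before or after concentrating the cells. Material packed into a pellet may survive a brief treatment and follow the cells into later reactions, so matching reagent lists don't guarantee matching signals.

Here that material is casein. B's lab will spin it into a clot, and the residue probably hampers proteinase K during host depletion. In this workflow, treating the pellet gives Ct values about 1.6–2 cycles higher than treating the milk, or three- to fourfold less signal. Identical milks could therefore produce your whole difference, and B would get credit for hygiene that it hadn't earned.

Have both labs add EDTA before the first spin. They should mix 45 mL milk with 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE, then spin at 13,000 × g for 20 minutes at 4 °C. Ask them to confirm that the pellets aren't clotted, and compare only samples prepared in that order.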